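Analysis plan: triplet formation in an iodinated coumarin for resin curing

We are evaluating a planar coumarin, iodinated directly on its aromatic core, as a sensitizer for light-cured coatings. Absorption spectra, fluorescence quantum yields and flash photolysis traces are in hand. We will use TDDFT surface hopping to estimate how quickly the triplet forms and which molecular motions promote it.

In planar iodinated dyes, spin–orbit coupling (SOC) is large only between states differing in one orbital pair that involves perpendicular p orbitals on the same iodine. Low ππ* states therefore interact weakly with each other and strongly with high iodine lone-pair (nπ*) states. Selecting a functional by absorption leaves these charge-transfer partners untested. B3LYP can misplace them downward by more than 1 eV, inflating mixing that scales approximately as (SOC/gap)².

Reference states will come from ADC(2) at the ground-state geometry. We will begin with ten per multiplicity and expand until the iodine nπ* and lowest C–I πσ* and nσ* states are found, distinguishing them from carbonyl excitations.

Candidates will include B3LYP, M06-2X and BHLYP. All will share the reference's triple-zeta basis and iodine pseudopotential, and use the Tamm–Dancoff approximation if production runs do.

States will be matched by orbital character. We will record energies, ordering, SOC and the overlap Λ = Σ c_ia² ∫|φ_i||φ_a| dr, with normalized amplitudes c_ia linking occupied and virtual orbitals. Values under 0.3 will flag likely charge transfer.

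The primary criterion is placement of the iodine nπ* and σ* states. Severe underestimation will disqualify a functional regardless of its spectrum. Remaining candidates will be ranked on energies and ordering in both manifolds. An S1 overestimate of 0.4 eV or more is acceptable if necessary, with absorption simulated separately.

The trajectories will include the strongly coupled upper states, with the count taken from our table. Before production, we will check energies and SOC along a path toward the excited-state minimum, using ADC(2) where affordable, and along out-of-plane bends, which lend iodine character to ππ* states.

Support for this procedure is limited to iodinated BODIPYs, and close agreement with ADC(2) is not assured. We will therefore compare simulated triplet formation with our measurements and report crossing times as provisional.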